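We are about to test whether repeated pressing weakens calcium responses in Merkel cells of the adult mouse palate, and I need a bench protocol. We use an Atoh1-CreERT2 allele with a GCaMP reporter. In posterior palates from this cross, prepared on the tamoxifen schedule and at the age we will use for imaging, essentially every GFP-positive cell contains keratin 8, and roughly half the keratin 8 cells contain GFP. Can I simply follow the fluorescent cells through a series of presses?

The telling detail is that essentially all your GFP-positive cells contain keratin 8. That fraction is specificity, which determines whether a signal can be assigned to Merkel cells. Labeling half of the Merkel population is a matter of coverage and mainly reduces your yield.

In the adult mouth, Atoh1-CreERT2 can put most of the indicator into other pressure-responsive epithelial cells, and then I would recommend VGLUT3-Cre. Labeling may vary with allele, reporter, and schedule, though, and yours is specific under the conditions you will use. Follow the fluorescent cells as you proposed.

1. Keep your established tamoxifen schedule. Loosen the epithelium with 1–1.5 hours of dispase at room temperature, and lift off the smooth portion posterior to the rugae.

2. Set its basal surface on the coverslip, add roughly a millimeter of 1.5–2% low-melting agarose, and image from below.

3. Find responsive cells by advancing a flat probe farther with each one-second press, resting 45–90 seconds between presses. A range of 100–500 µm is a sensible place to search. Perhaps one cell in five will respond, so allow for extra preparations.

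4. Choose a displacement above threshold and repeat it at a constant interval. In separate sheets, give only the first and last presses with the same illumination, to reveal any rundown over time.

5. Apply 75 mM KCl at the end. Almost every healthy Merkel cell should light up, which helps distinguish a weakened mechanical response from a dying cell.

6. Correct movement, reject blurred frames, and remove background. Measure each 9–12 µm cell body separately, omitting irregular shapes and cells whose calcium stays high.

7. Compute (F − F0)/F0 from the baseline F0 preceding each press. Divide each peak by that cell's first peak in the series, average within mice, and plot the Merkel cell response against press number.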